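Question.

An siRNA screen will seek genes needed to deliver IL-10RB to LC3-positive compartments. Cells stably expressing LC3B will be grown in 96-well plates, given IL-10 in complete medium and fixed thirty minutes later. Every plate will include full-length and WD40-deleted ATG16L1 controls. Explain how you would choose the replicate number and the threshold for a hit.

Model answer. Both choices depend on the gap between the controls, and that gap comes from using occupancy to measure flow. An intermediate that is removed promptly stays scarce even when it is made abundantly. At repaired DNA breaks in yeast, an acetyl mark on new histones shows no clear rise unless deacetylases are inhibited, probably because they erase it so quickly.

Here the intermediate is receptor alongside LC3, which is barely detectable after IL-10 alone, probably because it is short-lived. Knockdowns would have almost no signal to reduce, so real hits would be missed, and extra wells would mostly measure background more precisely.

First, therefore, pilot the controls with bafilomycin A1, starting at 75–100 nM for one to two hours and continuing through stimulation. Although the drug blocks some WD40-dependent LC3 lipidation, it uncovers this overlap and its WD40 dependence. Choose the shortest exposure that clearly separates the controls, scale their LC3-positive vesicle fractions to one and zero, and set replicates and threshold from the variation between those treated wells.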